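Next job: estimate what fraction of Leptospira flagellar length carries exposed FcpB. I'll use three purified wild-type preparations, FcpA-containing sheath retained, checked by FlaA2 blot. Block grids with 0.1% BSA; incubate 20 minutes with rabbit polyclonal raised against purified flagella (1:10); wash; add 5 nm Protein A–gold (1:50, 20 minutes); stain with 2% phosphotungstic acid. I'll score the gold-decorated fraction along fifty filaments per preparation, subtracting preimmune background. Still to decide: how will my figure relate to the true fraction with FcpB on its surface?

Protein A–gold marks bound rabbit IgG, whatever its antigen. This serum was raised against whole purified flagella, so it is expected to recognise several components, including FcpA, FlaA and FlaB as well as possibly FcpB. For the score to represent FcpB, binding to other exposed proteins would have to be negligible. That is implausible with abundant FcpA retained in the sheath and serum used at 1:10. Stretches lacking exposed FcpB can therefore still be decorated. Preimmune subtraction cannot remove this signal, because the responsible antibodies arose through immunisation, and the FlaA2 blot says nothing about their specificity.

Incomplete labelling acts in the opposite direction, since some epitopes face the grid and gold particles leave gaps. This loss could be appreciable, but there is no reason for it to cancel the unwanted binding.

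The figure will measure the length carrying any accessible antigen recognised by the serum. It will probably overestimate the FcpB-positive fraction unless FcpB already covers nearly the whole length, and it could remain high with no FcpB present. It is not even a strict upper bound, given incomplete labelling. The measurement needs an FcpB-specific antibody, raised or affinity-purified against recombinant FcpB, with background-level labelling confirmed on fcpB-mutant flagella that retain FcpA. Decoration scored in fixed length intervals at saturating antibody would then give a conservative estimate of the fraction with exposed FcpB.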